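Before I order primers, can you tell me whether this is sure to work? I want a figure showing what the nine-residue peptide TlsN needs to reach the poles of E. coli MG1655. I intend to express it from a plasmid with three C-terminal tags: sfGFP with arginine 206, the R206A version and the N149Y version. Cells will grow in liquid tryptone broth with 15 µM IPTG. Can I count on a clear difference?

Yes, in that system you should expect one. TlsN gives almost no foci on monomeric, arginine-206 sfGFP, whereas either dimerizing substitution produces pronounced polar localization. You are also right to leave mCherry out of the argument. It gives TlsN foci that pass glycine and point-mutant controls, making the peptide look sufficient by itself.

Stay with liquid cultures, because the result depends on growth conditions. On 0.5% agar, full-length Tls disperses, and neither dimerizing variant brings TlsN to the poles.

Give all three constructs the same linker and backbone, induce them alike, and add full-length Tls on monomeric sfGFP to show that each day's conditions support localization. Plot the share of cells with foci. Before crediting the difference to dimerization, blot for similar amounts of intact fusion and make sure the tags alone are diffuse.

Keep the legend to what you are testing, since it is unproven that the missing Trg-like region dimerizes native Tls. Order the primers, and present the expected pattern as showing that TlsN is sufficient when dimerized.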